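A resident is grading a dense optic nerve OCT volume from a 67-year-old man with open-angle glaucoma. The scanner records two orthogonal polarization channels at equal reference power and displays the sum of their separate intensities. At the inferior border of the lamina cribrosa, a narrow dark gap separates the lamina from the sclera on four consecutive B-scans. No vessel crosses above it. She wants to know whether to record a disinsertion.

**1. How should she proceed?**

She should grade the gap by the usual criteria and record a disinsertion if it meets them. First she checks that signal quality is adequate and that the lamina is visible beside the gap. Next she traces the anterior laminar surface toward the sclera and confirms that it is interrupted on neighboring slices. She then looks for shadows from vessels or other overlying tissue, locates the gap en face, and measures it against her protocol's size threshold. Finally, she records its position, its extent and the device used.

**2. When can intact tissue produce such a gap, and could that be happening here?**

It can happen in conventional OCT, which picks up only the polarization component matching the reference beam. Collagen in the sclera is birefringent and can move light out of that component. The result is a dark band at the laminar border that may extend through several B-scans and show en face, even with no vessel above it. With only those images, she would have to call the defect suspected and say that this artifact had not been excluded.

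Her scanner, however, adds the separate intensities of two orthogonal channels, giving |E1|² + |E2|². Light that leaves one channel is collected in the other. Her image is already polarization-independent, so this mechanism does not explain the gap.

**3. What should her report say?**

If the routine checks are satisfied, she can write, "A focal defect consistent with laminar disinsertion is present at the inferior margin on four consecutive B-scans and en face, without overlying shadowing." She needs no second instrument, further reconstruction or caveat about birefringence. The statement about shadowing still matters, because neither channel can recover light that was blocked before reaching the lamina.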